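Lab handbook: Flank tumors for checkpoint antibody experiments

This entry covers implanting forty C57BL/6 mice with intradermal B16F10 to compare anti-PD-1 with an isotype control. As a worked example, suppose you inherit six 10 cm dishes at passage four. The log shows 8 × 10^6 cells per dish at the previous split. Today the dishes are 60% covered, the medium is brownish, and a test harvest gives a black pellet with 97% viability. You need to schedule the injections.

The black pellet, following a split at 8 × 10^6 cells per dish, shows that this culture has been overgrown. Today's moderate density and high viability do not clear it. Expect undersized or absent tumors if you use it.

1. Discard these dishes and schedule from a new thaw. Darkened cells have probably entered a slower, more differentiated state that a live count cannot reveal.
2. Start in DMEM with 10% serum and split at 50–60% confluence to prevent early crowding. Allow three to five passages.
3. Hold every passage below 80%, about 6 × 10^6 cells per dish. Track growth and plate additional dishes, because 1.5 × 10^6 cells can reach the limit by the next day.
4. Record color at each spin. Gray or white passes, while black means returning to step 1. Watch also for brown medium and branched cells, which accompany the change.
5. Confirm viability of 95% or more, ice the suspension, and finish within an hour so that the last mice receive healthy cells.
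6. Shave mice aged seven to nine weeks and set aside those with gray or black skin. Their active follicles thicken the skin and make leaks likelier.
7. Place 2 × 10^5 viable cells in the dermis, then tug the skin. The bleb follows it unless you went too deep.
8. Measure on day 4, expecting mostly 2–4 mm tumors and at least 37 of 40 above 2 mm. Otherwise, trace the fault through pellet records, density, counts, viability and needle depth.
9. Before assigning antibodies, remove mice with tumors under 2 mm, using a rule written in advance. These rarely exceed 5 mm by day 12 and could resemble responders. Plan numbers around a normal day 12 spread of 5–15 mm.

Color is a warning sign described by one laboratory, and pigment itself may not be responsible. After changing medium or subline, recheck it against sparse cells and actual tumor sizes.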